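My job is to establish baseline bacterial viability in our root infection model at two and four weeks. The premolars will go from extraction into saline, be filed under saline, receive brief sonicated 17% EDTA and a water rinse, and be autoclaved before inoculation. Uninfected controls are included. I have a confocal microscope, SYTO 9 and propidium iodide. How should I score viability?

I will be staining cells within a porous solid, and an altered surface can start holding molecules that it once let pass. Tubing that carries heated-tobacco aerosol can increasingly hold back nicotine, probably as condensate coats it. The dental counterpart is matrix that stains red without bacteria, probably from retained dye, which would make my cultures seem less viable than they are.

But that artifact follows collagen damage by NaOCl, which EDTA compounds. Tracing these teeth from extraction to inoculation, I find no hypochlorite anywhere, and no disinfectant follows. There is no such damage for the brief EDTA step to worsen.

Ordinary live/dead scoring will do. I will fix the imaging settings using the planned controls, measure green/total fluorescence in coronal, middle and apical sections, and compare the two ages at matching root levels.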